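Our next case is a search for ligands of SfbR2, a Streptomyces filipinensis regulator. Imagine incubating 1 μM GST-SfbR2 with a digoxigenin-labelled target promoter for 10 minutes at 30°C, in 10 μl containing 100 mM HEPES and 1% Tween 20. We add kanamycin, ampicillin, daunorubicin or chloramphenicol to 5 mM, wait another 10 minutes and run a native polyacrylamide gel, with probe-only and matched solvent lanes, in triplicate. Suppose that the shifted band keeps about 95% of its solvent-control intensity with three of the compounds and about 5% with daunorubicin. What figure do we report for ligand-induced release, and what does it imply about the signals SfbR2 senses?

The shifted band measures how much labelled DNA remains bound to protein and is then transferred and detected. It falls whether a compound acts on the protein or on the DNA, so the useful question is what would happen if SfbR2 had no site for daunorubicin at all.

Daunorubicin is a cationic DNA intercalator with roughly micromolar affinity. At 5 mM it is about a thousandfold or more above that range, 5,000-fold above the protein and in vast excess over the probe's binding sites. It should load the DNA within the ten minutes, unwinding and lengthening the helix and obstructing protein contacts. Tween micelles may take up some drug, but would have to remove nearly all of it to prevent this. Heavily loaded DNA may also smear, remain in the well or transfer poorly. Near-complete loss of the shift is therefore expected without any recognition by SfbR2, and neither solvent nor drug-free probe lanes would expose the cause.

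Millimolar compounds can also disturb complexes through pH, ionic strength or protein denaturation. The 100 mM HEPES and the three inactive compounds argue against a general effect of that kind, but none of those three is an intercalator, so they do not establish specificity for daunorubicin.

No figure for ligand-induced release is justified. The reportable observation is that 5 mM daunorubicin reduced the shifted band by about 95%, most likely by binding the DNA, while the other compounds caused about 5% loss, which is essentially no effect. This gives no evidence that SfbR2 senses daunorubicin or any of the others. To pursue it, titrate daunorubicin against both this complex and an unrelated protein-DNA complex, including probe-plus-drug lanes and an unrelated intercalator. A ligand claim would also need direct binding to SfbR2 without DNA, with GST alone as a control.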